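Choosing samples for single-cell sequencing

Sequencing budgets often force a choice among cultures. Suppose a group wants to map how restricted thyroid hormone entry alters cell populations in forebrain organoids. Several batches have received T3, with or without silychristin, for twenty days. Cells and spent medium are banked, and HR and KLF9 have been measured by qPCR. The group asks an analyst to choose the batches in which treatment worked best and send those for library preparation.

The important detail is the twenty days of combined exposure. Over such a period, silychristin can lift T3-responsive transcripts above T3 alone, just as deiodinase inhibition can. Selecting the lowest HR and KLF9 values could therefore discard well-inhibited batches and spend the budget on failed ones. Selection should rest on hormone consumption.

First, confirm that each batch has suitable controls. These are vehicle, 20 nM T3, organoid-free T3 medium, and T3 with each reference inhibitor, namely 100 µM silychristin and 30 µM iopanoic acid, begun 24 hours before the hormone. Medium must come from the same interval, 48–72 hours after the last full change. Repeat cultures that lack these comparisons.

Second, assay T3 by LC-MS/MS for pools of six to ten organoids in 4 mL, or by ELISA for single organoids in 96-well plates. Compute depletion as 1 − (T3 with organoids / T3 without organoids). Uninhibited tissue should remove most of the hormone, and silychristin should cut that removal by about half. Retain batches whose positive control clearly works and whose treated cultures pass a cutoff piloted in that line. Exclude those in which shrinkage or apoptosis could explain the reduction.

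Third, determine 3,3′-T2 and 3′-T1 together. A T2 / (T2 + T1) share resembling the T3-only control supports labelling the libraries as transport-inhibited. A share around nine tenths or higher points to deiodinase inhibition. Check the metabolite sum against T3 lost, allowing for incomplete recovery, particularly after short exposures.

Finally, record qPCR and SOX2-positive nuclear fractions as supporting observations. Expect higher target transcripts and a smaller T3-induced loss of positive nuclei, even with stable bulk SOX2 RNA. Do not select on those counts, since cell composition is the outcome under study.

These patterns have support from only one laboratory at high doses, so some sequencing differences could be off-target. Pilot them again for lower doses, T4, MCT8 mutants or barrier-containing models.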